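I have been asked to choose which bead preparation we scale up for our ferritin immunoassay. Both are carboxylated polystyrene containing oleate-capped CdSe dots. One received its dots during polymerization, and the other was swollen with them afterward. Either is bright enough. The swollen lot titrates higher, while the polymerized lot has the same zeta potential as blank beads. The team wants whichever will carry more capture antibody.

My choice hangs on couplable sites, and nobody has counted those yet. With either route, dots can end up on the outside and obstruct carboxyls. The higher titration may simply reflect oleate. An unchanged zeta potential does not clear the other lot, because capacity can drop without a shift.

My provisional guess is a third of blank capacity for swelling and up to two-thirds for polymerization. Those fractions are too thinly supported to justify a scale-up, so I will test both lots against blanks in triplicate.

Each 5 mg sample gets an hour of excess EDC/sulfo-NHS in pH 5 MES, then overnight N-APPA in pH 8 phosphate, at doses raised until the signal plateaus. After washing, I will liberate the bound reporter's thiopyridone with 4 mM TCEP for 45 minutes and collect the supernatant plus two rinses. Its blank-corrected absorbance at 343 nm in a 1 cm cell, times 125, times pooled mL, divided by bead mg, gives nmol/mg. Omitting EDC will reveal mere sticking.

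That only sets an upper bound for antibody, so I will run an antibody dose series before recommending a lot.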